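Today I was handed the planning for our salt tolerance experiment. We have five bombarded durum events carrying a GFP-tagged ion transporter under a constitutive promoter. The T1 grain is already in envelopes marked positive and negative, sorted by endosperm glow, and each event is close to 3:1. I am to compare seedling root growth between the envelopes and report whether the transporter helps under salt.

The labels describe endosperm, but the transporter has to work in roots. Bombarded wheat can express in the first and stay dark in the seedling, even with this kind of promoter and a tidy ratio. I might lose a tenth of my positives overall, or all of them in one event. That would dilute a real benefit or make the transporter look useless. Those rates are poorly established for other constructs, so I need my own.

I'll halve numbered grains from both envelopes of every event, germinate the embryo ends, and pair each root score with its endosperm score. With a positive in both and b in endosperm alone, N positive grains should supply N × a/(a+b) usable plants. That determines my sowing and which events I keep, ideally several.

Before adding salt, I'll assign plants by root fluorescence. Dark seedlings will get PCR, since silent carriers must not enter my transgene-free control group. Only then can I read the growth comparison as a test of the transporter.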